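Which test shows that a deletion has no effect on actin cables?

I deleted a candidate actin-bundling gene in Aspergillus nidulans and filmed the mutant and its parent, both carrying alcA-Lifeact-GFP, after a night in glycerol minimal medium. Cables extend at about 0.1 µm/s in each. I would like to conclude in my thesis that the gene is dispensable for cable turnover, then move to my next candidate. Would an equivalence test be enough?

An equivalence test could work, but you need new movies first. Your parent's cables are growing at about a sixth of the expected speed. Glycerol merely derepresses alcA, yet that already makes enough Lifeact to stabilize actin. The probe could be dominating turnover in both strains and hiding the loss of your protein.

The essential change is to use **minimal medium with 2% threonine plus 0.01% glucose** as the carbon sources. Adding an inducer sounds backward, but with that small dose of repressor you get less expression than on glycerol. Cables become dimmer and regain most of their speed.

Grow both strains in it overnight at 28°C and leave them in it on the microscope. Pipette the glucose from a stock, since 0.1% leaves almost nothing to see and omitting it gives swollen, overbranched hyphae. Bracket 0.01% in your actual chambers and settle on the weakest signal you can follow. Match inoculum, volume and culture age so that glucose use is comparable, and check that the strains have the same reporter copy number.

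Take frames 100–200 ms apart for 30–60 s. For each cable that stays sharp, compute rate = length change / elapsed time, with growth and shrinkage analyzed separately. Also measure how long it gets before it disassembles.

Validate the parent before comparing genotypes. You want normal tips and cables of roughly 2–5 µm changing length at 0.4–0.6 µm/s. If you still get 0.1 µm/s, nudge the glucose upward.

There isn't much evidence behind the exact recipe, and leftover stabilization could conceal a subtle phenotype. Ideally, repeat the comparison using alcA-driven GFP-tropomyosin in strains without Lifeact, which would otherwise affect both labels. Those strains do belong on 2% glycerol. Then run your test across independent cultures, with the equivalence margin chosen beforehand.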